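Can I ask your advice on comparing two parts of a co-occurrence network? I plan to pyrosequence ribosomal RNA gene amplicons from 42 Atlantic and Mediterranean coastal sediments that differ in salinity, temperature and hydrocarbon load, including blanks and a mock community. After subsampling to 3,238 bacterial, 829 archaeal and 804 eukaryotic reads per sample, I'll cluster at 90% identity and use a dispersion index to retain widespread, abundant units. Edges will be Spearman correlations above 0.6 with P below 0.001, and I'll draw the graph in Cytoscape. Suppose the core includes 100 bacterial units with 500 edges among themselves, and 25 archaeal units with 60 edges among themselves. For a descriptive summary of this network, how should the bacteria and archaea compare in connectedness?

A correlation network tests every pair of units, so possible edges grow as n(n − 1)/2, and raw counts favour the larger group. Edge density, the fraction of possible pairs that are linked, allows for this.

With 4,950 bacterial and 300 archaeal pairs, could chance supply many of the edges? At P below 0.001 you would expect about five at most. A correlation of 0.6 across 42 independent samples is stricter still, at roughly P = 0.00003, giving less than one chance edge against your 560. That cannot affect the comparison.

The archaea are therefore about twice as densely connected, with 60 of 300 pairs linked (20%), against 500 of 4,950 (10%) for bacteria. Each bacterial unit has more partners within its domain, averaging 10 against 4.8, but it also has about four times as many available. Report both measures, and describe the archaeal core as smaller and proportionally more tightly connected across these sediments.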